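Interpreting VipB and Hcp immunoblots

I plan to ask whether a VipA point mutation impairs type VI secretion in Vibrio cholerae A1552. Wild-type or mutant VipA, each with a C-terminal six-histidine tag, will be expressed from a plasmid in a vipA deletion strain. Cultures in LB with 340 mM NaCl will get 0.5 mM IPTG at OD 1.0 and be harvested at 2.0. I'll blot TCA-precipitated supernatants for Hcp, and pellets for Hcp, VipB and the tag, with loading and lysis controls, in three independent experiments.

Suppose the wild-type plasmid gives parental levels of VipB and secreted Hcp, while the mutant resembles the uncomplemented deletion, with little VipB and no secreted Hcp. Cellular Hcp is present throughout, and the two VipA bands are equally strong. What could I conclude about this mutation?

The first consideration is whether the six-histidine tag could produce the defect. VipA assembles with VipB into the contractile sheath, so an addition to its terminus could plausibly interfere. However, tagged wild-type VipA restores both VipB and Hcp secretion to parental levels from the same plasmid under the same induction. The tag is therefore compatible with function, and the comparison differs only by the mutation. To mislead, the tag would have to cripple the mutant specifically while leaving wild type apparently normal. That is possible, but nothing here suggests it, and it is much less likely than a damaging substitution.

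A second possibility is that the mutant is poorly expressed, or that the cells fail to make Hcp. Equally strong VipA bands exclude a shortage of VipA large enough to mimic a deletion, and cellular Hcp shows that the substrate is available. The loading and lysis controls allow the supernatant difference to be read as secretion.

The remaining issue is how far the mechanism can be inferred. VipB depends on VipA for its stability, so low VipB despite normal VipA fits a failure to form the protective complex. Band intensity does not establish correct folding, however, and these blots measure neither binding nor degradation directly. This limits the explanation without weakening the phenotype.

The supported conclusion is that the mutation causes loss of VipA function under these conditions: the protein accumulates normally but fails to maintain VipB or support detectable type VI secretion of Hcp. The likeliest explanation is impaired VipA–VipB association, followed by VipB degradation and failure to build a sheath. A two-hybrid or pull-down assay, with comparable amounts of VipB available, would be needed to claim a binding defect specifically, but the secretion conclusion stands on the planned blots.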